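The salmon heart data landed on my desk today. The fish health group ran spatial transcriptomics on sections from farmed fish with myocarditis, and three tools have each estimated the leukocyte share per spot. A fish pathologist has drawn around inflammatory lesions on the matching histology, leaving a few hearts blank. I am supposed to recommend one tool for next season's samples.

What do I actually know about tissue outside the lines? Only that nobody marked it. A whole lesion could be sitting there, even in a blank heart, and any tool that found it would be charged with false positives. In theory, with half the inflamed spots unmarked, a flawless tool gets an average precision of only about 0.5.

So I need a second reader first. From each tool, I'll take unmarked spots above that section's third quartile plus 1.5 times the interquartile range. I'll combine them, add the same number of random other spots, and include marked lesions. The reader gets spot-sized crops in random order, with no group names or estimates, and scores infiltration as 1, 2 or 3.

If my candidates beat the random spots on a one-sided rank-sum test and resemble the lesions, that indicates missed inflammation. I'll then check whether correcting reviewed spots, or dropping disputed ones, changes the winner. If so, the choice stays open. This check will still overlook lesions that all three tools miss.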